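Play the same sounds to people and to a neural network, and one network layer will best match a given brain region. That choice can hold across listeners yet change with the comparison metric, because one metric reweights features and another does not.

Similarly, simulations of a cyclic peptide can repeatedly reach the same wrong shape, because every run faces an energy barrier that it is too cool to cross. In both cases, repetition leaves a decisive influence untouched.

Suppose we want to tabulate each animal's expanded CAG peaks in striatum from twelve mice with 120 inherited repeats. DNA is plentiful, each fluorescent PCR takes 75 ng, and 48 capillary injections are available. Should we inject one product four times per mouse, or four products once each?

The first design fixes the amplification, as the earlier examples fixed the metric or barrier. Its error bars will be smaller, but will reflect only the instrument, lending chance bumps the appearance of distinct populations. The second lets amplification vary. No change of protocol is needed here, since identically prepared tubes already differ.

Although each receives some 10,000 genomes, local expanded peaks differ between tubes in both position and height. Possibly few templates contribute, though the observation rests on little data.

Choose four independent PCRs, and increase the number if a pilot of about eight shows too much scatter. Scale the traces to equal area and match peaks with a tolerance well below their spacing. For each peak, report mean position and height, their standard deviations, and the number of reactions in which it appears.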